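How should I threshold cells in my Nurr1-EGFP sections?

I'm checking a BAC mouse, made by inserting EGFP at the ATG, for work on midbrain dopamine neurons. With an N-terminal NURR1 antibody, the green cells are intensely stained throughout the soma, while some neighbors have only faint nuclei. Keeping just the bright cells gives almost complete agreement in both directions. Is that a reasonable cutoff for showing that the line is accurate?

That cutoff may discard your real signal. NURR1 is mainly nuclear, and your bright somata could contain EGFP joined to a leftover piece of its N terminus. An antibody binding that piece would hide ectopic expression, while excluding faint nuclei would hide cells the reporter misses.

Image a nontransgenic littermate alongside, using single planes and enough gain to see native staining. Whatever the map says, run a genomic PCR with one primer in the 5′ UTR and one in EGFP, sequence it, and check the translated product against your immunogen. If it encodes a fusion, transfect that into NURR1-negative cells. Staining with the fusion but not plain EGFP confirms recognition.

In that case, no threshold rescues the overlap. Use tyrosine hydroxylase (TH) as an outside reference, co-staining it with NURR1 in nontransgenics and EGFP in transgenics of the same age. For each group, calculate the share of labeled cells that have TH and the share of TH cells that are labeled. Both should match, including across a developmental change in NURR1. A cell-by-cell claim needs more, such as a C-terminal antibody.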